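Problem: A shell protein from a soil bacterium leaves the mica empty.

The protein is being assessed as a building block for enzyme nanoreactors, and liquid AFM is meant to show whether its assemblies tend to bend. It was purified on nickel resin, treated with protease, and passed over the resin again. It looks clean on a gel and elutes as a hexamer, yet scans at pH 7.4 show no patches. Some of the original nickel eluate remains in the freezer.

Go back to the uncleaved eluate and exchange it into pH 6.5 buffer free of divalent cations. The protease removed the histidine tag, which was probably the protein's best means of gripping negatively charged mica. Mild acidity charges that tag, and its flexible linker appears to leave the assembly room to curve.

Apply 50–100 ng to freshly cleaved mica and follow adsorption over tens of minutes. If necessary, drop the pH by half a unit or increase the load in small steps, since coverage can go abruptly from nothing to a full layer. Leave some mica exposed as your zero for height.

Adding magnesium and much more cleaved protein may also fill the field. However, direct adhesion can yield flat sheets, which could lead you to reject a useful building block.

Confirm that the patches stand somewhat taller than the protein's structural thickness, then look for raised rims in cross-sections of isolated ones. Some shell proteins stay flat even when tethered. The flattening explanation is likely but unproven, so compare a related protein bearing the same tag before crediting any curvature to your candidate.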